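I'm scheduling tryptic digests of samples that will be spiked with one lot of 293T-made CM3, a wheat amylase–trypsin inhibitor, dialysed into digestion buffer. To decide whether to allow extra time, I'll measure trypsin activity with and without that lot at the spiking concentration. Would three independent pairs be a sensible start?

A pH shift from the spike might worry you, but dialysis removes that risk.

This resembles judging a recombinant subunit by its natural family's activity, which it may lack. Human-cell CM3 and Pichia-made 0.19, CM1 and CM3 reportedly inhibit neither amylase nor trypsin, for unsettled reasons. A quality check on human-cell CM3 therefore does better with α-glucosidase, which limited evidence says it inhibits.

That trap requires you to read absent inhibition as damage, however. You only need to know whether this lot slows trypsin, and "no" is a perfectly usable answer.

Go ahead with three pairs under your digestion conditions, comparing initial rates. If they agree closely and show no slowing, keep your normal schedule. If the spike slows trypsin, allow longer.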